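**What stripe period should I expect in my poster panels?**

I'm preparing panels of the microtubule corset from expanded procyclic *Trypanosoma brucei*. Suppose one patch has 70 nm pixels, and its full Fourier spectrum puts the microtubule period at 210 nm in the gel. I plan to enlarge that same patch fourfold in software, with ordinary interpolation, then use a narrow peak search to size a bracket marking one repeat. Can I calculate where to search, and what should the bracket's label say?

**Best answer:** Most people would multiply the known period by four and search close to the result, and that is right here.

Multiplication causes trouble when you start from an electron microscopy spacing and scale it by a gel's expansion factor. In procyclic *T. brucei* prepared by formaldehyde/acrylamide expansion, lateral corset spacing near the coverslip is about a quarter wider than that prediction, so a tight search can miss it. Your starting value, though, comes from the expanded patch itself, and your factor of four is applied by software. Whatever happened to the corset during preparation is already included in the 210 nm, and resizing stretches every distance in the picture equally.

1. Convert the original period to pixels. Dividing 210 nm by 70 nm per pixel gives 3 pixels.

2. Enlarge the patch fourfold in both width and height. Each repeat now covers 3 × 4 = 12 pixels.

3. Update the calibration. Each new pixel represents 70/4 = 17.5 nm in the gel.

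4. Fourier-transform the enlarged patch and search periods from 11 to 13 pixels. If your software asks for frequencies, enter 0.077 to 0.091 cycles per pixel.

5. Take the reciprocal of the peak frequency to get the bracket length. The peak will lie at about 0.083 cycles per pixel, which corresponds to 12 pixels.

6. Convert back for the label. Multiplying 12 pixels by 17.5 nm returns 210 nm, because enlarging a picture leaves the distance it represents unchanged.

Draw the bracket 12 pixels long, perpendicular to the microtubules and running from one stripe centre to the next, and label it "210 nm, expanded".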